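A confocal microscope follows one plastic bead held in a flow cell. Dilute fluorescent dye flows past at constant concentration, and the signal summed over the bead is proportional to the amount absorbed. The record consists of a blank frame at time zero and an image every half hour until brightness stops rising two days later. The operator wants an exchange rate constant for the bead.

Brightness F tracks loading, so it follows the same diffusion physics as particles in a flask. When dye first arrives, the gradient just inside the surface is steep and influx is unusually high. Once the diffusion layer has developed, at some time t1, the approach to the plateau Fe obeys dF/dt = k(Fe − F).

Integrating from t1 gives Fe − F = [Fe − F(t1)]exp[−k(t − t1)]. Collecting the constants yields

F = Fe − (Fe − F0)exp(−kt).

Thus F0 is where the slow curve extrapolates to at time zero. Extra early influx makes it positive even for a bead that began dark. Setting it to zero makes k account for that influx, which can inflate k as much as tenfold without an obviously poor fit.

Use the blank frame for background subtraction, exclude it from the regression, and fit Fe, F0 and k freely. The equation never applied at that first instant. If the earliest remaining frames deviate systematically, the transient may still be running, so image another bead from the first minutes to see when it ends.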